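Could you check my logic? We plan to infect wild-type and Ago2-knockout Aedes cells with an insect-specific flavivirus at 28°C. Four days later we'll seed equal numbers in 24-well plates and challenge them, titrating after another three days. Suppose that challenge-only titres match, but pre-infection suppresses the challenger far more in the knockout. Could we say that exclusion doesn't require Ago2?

Most reviewers would ask whether the knockout is simply a worse host, but matching challenge-only titres would answer that. My concern is that altered cells spend a week under a sustained stress before you read them. Harm builds over such periods, and losing working cells can look just like regulating them. Deleting an inhibitory receptor subunit in adult mouse hypothalamus, for instance, can eventually kill neurons, probably by overexcitation, so obesity attributed to signalling may reflect a lesion.

Your sustained stress is the first virus. Although normally benign, it can devastate cells lacking RNA interference, even after you have counted them. The extra suppression would probably come from that damage. Ago2 could be essential to normal exclusion, with the sick cells hiding its absence.

So you couldn't yet say it. Carry both lines to day seven with the first virus alone, inspect them, and measure MTT viability as a percentage of each line's mock. If both stay comparably healthy, your inference becomes reasonable. If the knockout declines, report its viability beside the titres and call Ago2's role unresolved.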